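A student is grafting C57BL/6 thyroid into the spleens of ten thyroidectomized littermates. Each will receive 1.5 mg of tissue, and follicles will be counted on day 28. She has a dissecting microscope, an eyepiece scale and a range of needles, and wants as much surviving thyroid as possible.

1. Should she mince to 0.2 mm to improve oxygenation?

No. Such pieces tend to vanish. Perfusion resumes in about two days, so damage from cutting probably matters more than hypoxia.

2. What should she inject?

She should use the largest safe pieces, about 0.7 mm, through a 20G needle. They compress to fit its roughly 0.6 mm bore.

3. What should she check first?

Results are inconsistent between laboratories, so she should assess graft survival and bleeding in a pilot, moving to 0.5 mm and 23G if spleens bleed.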